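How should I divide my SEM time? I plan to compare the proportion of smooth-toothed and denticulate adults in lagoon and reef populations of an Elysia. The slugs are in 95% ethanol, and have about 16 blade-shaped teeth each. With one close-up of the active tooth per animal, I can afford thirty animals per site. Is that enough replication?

Best answer: Before counting replicates, look at what each consists of: one member of a series, used to classify its owner. If the members differ, the label depends on which you picked, and adding individuals only repeats that gamble.

Here, a slug with denticles anywhere but the active tooth would count as smooth. You could overestimate smooth animals and report two types where many individuals are both.

One Elysia radula can hold both states, with denticles on an old descending tooth despite a smooth active one. How often, and why, is unknown. So budget by teeth, even if that means fewer slugs. Image the entire edge of every accessible, fully formed tooth in both limbs, recording its position and scoring it denticulate, smooth or unscorable. Compare sites using each animal's denticulate count over its scorable count, limb by limb. Keep mixed radulae as their own category, and if they occur, don't distinguish the populations taxonomically on denticles alone.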